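Glucose transporter (GLUT) inhibitors are used to test whether a T cell function needs glucose, often at a low, nonlethal dose on the assumption that respiration carries on. That assumption is unsafe. In short-term, serum-free assays of activated primary human CD4+ T cells, WZB117 lowers oxygen consumption even at 1 µM, while its inhibition of glycolysis grows with dose and is complete only at 100 µM. A function lost under the drug could therefore reflect reduced respiration. Results differ between labs, so check this in your own cells.

Switching drugs does not guarantee selectivity. In the same setting, glucose transporter inhibitor II raises oxygen consumption at 1 µM, lowers it from 12.5 µM and fully blocks glycolysis at 25 µM. STF-31 spares respiration but does not inhibit glycolysis at up to 100 µM.

Why respiration falls is not established. The drugs may inhibit it directly, since it falls even with glutamine available as fuel. Alternatively, blocked glucose import may deprive mitochondria of pyruvate. Either way, measure both pathways for any GLUT inhibitor you use. This titration works:

1. Record baseline oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) in flux medium with 1 mM glutamine and no glucose, serum or bicarbonate.
2. Inject vehicle or inhibitor at 1, 5, 12.5, 25, 50 and 100 µM in separate wells, and record for 24 minutes.
3. Inject glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to confirm that the acidification is glycolytic.
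4. Compare OCR and the glucose-driven rise in ECAR with time-matched vehicle wells. Judge OCR chiefly before glucose is added, when a drop cannot reflect blocked glucose import. Glucose itself lowers OCR, so afterwards even a selective blocker would leave OCR above vehicle.

Whether respiration also falls with serum, during long exposure or in other cell types is not established, so repeat the comparison under your experiment's conditions. Check viability too, as limited evidence suggests that WZB117 and inhibitor II are toxic in prolonged culture.

Be prepared to find no dose that separates the two pathways. If the ECAR rise is undiminished, that dose cannot test dependence on glycolysis. A dose is usable if it largely blocks the rise, spares viability, and leaves OCR matching vehicle before glucose and no lower than vehicle afterwards, though other off-target effects are not excluded. If OCR fails either comparison, do not infer glucose dependence from the drug alone. Test it independently, trying glucose withdrawal and add-back first.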